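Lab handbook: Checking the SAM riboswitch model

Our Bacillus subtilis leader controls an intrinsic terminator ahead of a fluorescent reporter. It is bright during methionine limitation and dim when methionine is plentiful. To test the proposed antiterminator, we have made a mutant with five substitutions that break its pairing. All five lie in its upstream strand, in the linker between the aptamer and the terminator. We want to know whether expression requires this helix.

Compare this mutant directly with the wild type. Extra precautions are needed when an antiterminator is disrupted by flipping pairs within the terminator stem. As few as four flips near the loop can weaken termination despite full pairing, so those designs need single-pair increments from each end and an aptamer-free control for every hairpin. Here, all the changes are in the linker, and the terminator keeps its native sequence. Removing the aptamer and upstream strand would simply yield the same control from both constructs.

1. Sequence the whole leader in each reporter. This confirms that the five substitutions are the only differences.

2. Grow at least three independent cultures of each strain, along with cells lacking the reporter. Replicates show ordinary variation, and the reporter-free cells supply the background.

3. Split each culture between limiting and plentiful methionine. Limitation lowers SAM and favors the antiterminator, so this is the condition in which losing the helix should matter most.

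4. Measure fluorescence and cell density at comparable growth stages. Divide fluorescence by density and subtract the corresponding background for each medium, because methionine supply also affects growth.

5. Confirm that the wild type responds as usual. Without its bright state, a dim mutant tells you nothing.

6. Compare the strains in each condition. A mutant that stays near the repressed wild-type level in both media supports a requirement for the antiterminator. If it still switches, the helix may retain enough pairing, or the model may need revision. If it is always bright, examine possible alternative folds involving the altered linker.

7. Report the corrected values and their spread alongside the fold change. A ratio near one cannot by itself distinguish a switch that is always off from one that is always on.

Proceed with the mutant already made, since this question needs no graded series of terminator variants.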